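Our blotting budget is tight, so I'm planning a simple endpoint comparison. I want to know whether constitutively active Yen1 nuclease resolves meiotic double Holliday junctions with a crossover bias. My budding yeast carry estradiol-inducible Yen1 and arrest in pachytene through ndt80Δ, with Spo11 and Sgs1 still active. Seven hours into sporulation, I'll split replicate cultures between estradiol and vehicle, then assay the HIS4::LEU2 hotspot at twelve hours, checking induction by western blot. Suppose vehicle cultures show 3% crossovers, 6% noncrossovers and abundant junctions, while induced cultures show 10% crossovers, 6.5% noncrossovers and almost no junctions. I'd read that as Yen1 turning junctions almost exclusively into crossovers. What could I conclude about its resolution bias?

Let's see, subtraction gives seven extra points of crossovers and half a point of noncrossovers, which looks like fourteen to one. The split cultures and vehicle make it fair to attribute the change to induction, and ndt80Δ keeps the normal Cdc5-triggered resolution largely off. But subtraction only gives Yen1's products if everything else makes the same contribution in both flasks.

Would it, over five hours? The arrest stops meiotic progression, but recombination carries on. Spo11 can keep making breaks, and Sgs1 can keep producing noncrossovers through strand displacement and annealing, or junction dissolution. So your vehicle's 6% probably includes a good deal made after the split. In the induced flask, Yen1 can cut intermediates that would have fed that route. It could then be adding noncrossovers by cleavage while removing those Sgs1 would have made, and the band would barely move.

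Let me see whether that's big enough to matter. Suppose noncrossovers were at 2% when you split, and vehicle cultures added four points. If Yen1 took over that supply, it could have made 4.5 points of noncrossovers alongside seven of crossovers, which is only about 60% crossovers. If the Sgs1 route carried on untouched, the figure would be 93%. Both give exactly your blot.

Does the disappearance of junctions help? Not much, because their level reflects formation minus removal and doesn't tell you how many passed through. A seven-hour sample would narrow the range, but even a full time course wouldn't label which enzyme made each noncrossover.

So you could conclude that Yen1 induction depletes junctions and raises net crossovers, but its resolution bias would remain open, from nearly even to strongly skewed. To get at the bias, I'd spend the blots on the same endpoint comparison with Sgs1 acutely depleted and new Spo11 breaks shut off in both arms at the split. With a fixed pool of junctions and the competing route suppressed, your subtraction would come much closer to measuring what Yen1 makes.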